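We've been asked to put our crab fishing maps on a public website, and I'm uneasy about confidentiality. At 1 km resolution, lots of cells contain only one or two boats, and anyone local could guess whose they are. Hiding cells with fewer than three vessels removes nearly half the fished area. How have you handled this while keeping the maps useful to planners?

I'd keep the three-vessel rule and publish on a variable grid, with 1 km cells on busy grounds and larger ones where boats are sparse. Potters tend to work their own patches, so hiding cells removes exactly the grounds that planners could mistake for unused.

1. Pool three to five years, if the grounds are reasonably stable. This helps, though less where the same boat works the same patch every year.
2. Merge failing cells into 2, 4 and then 8 km blocks until each passes. Publish only one value for each block, per square kilometre, so nothing can be recovered by subtraction.
3. Count independent owners as well as boats, and check dominance. Three boats offer little protection if one does nearly all the fishing. A cap of around 70 to 80% for one operator is a reasonable start, unless your data agreement sets its own.
4. Show effort in four or five classes, and strip exact values and vessel counts from the files behind the map, since these can often be downloaded.
5. Label anything that still fails as "fished, details withheld" within a broad area, distinct from "no recorded fishing". Note any boats that your data don't cover.

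Before changing anything, calculate how much effort or landed value the hidden cells hold. Half the area may be only a small share of the activity, in which case the 1 km map plus a coarse presence layer would do. A uniform 5 km grid with the same checks is easier to explain and update, but it is often too blunt for cable routes or small protected areas.

For those decisions, offer planners the detailed data under a sharing agreement, or run summaries for their proposed boundary. Check first that the original consent covers both this and publication.

Finally, have the fishers' association review the draft, with each skipper seeing their own area first. They will spot an identifiable patch faster than any rule.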